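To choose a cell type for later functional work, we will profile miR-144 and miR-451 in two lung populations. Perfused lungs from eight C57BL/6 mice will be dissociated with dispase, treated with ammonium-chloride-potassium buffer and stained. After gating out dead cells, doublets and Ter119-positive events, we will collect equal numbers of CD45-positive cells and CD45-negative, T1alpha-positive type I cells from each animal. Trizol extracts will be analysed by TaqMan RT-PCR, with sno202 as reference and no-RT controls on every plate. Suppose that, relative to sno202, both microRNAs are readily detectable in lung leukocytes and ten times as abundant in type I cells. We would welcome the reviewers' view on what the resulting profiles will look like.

Both miR-144 and miR-451 are extremely abundant in erythroid cells, so red cell carryover is the first thing to consider when they appear in lung epithelium. To distort this comparison, red cells or their precursors would have to survive the preparation and enter the type I fraction in appreciable numbers. Perfusion removes most blood, and the lysis buffer destroys most remaining erythrocytes. Nucleated precursors resist lysis better, but they are scarce in adult lung, and the Ter119 gate excludes them along with surviving red cells. Doublet exclusion and positive selection for T1alpha narrow the route further. Carryover is therefore unlikely to alter the result.

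Under the stated assumption, both microRNAs will amplify clearly from both populations, with type I cells about tenfold higher after normalisation to sno202. At near-ideal efficiency, that corresponds to a delta Ct roughly 3.3 cycles lower than in leukocytes. The no-RT controls should be negative, and eight paired samples should readily resolve a difference this large. The profiles would support choosing type I cells for the functional work.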